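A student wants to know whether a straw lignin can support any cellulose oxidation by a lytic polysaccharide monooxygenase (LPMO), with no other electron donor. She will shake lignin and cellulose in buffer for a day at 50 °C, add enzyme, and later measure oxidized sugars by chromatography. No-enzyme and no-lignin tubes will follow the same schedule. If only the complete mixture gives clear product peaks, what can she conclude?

Compounds from lignin might be mistaken for sugars, but they would also appear in the no-enzyme tube.

Less obviously, reactive ingredients wait together before the assay starts. Such mixtures can change, so that the test describes aged material. Here, a warm day spent with cellulose can lower the yield that lignin supports, even with nothing removed. The reason is unknown and laboratories' results are mixed, so anyone measuring yield should check such a hold against fresh lignin, cellulose and enzyme added together.

To mislead this student, however, the loss would have to erase her signal. She asks only whether oxidation occurs, and clear peaks requiring both enzyme and lignin show that it does. Taller peaks would give the same answer. She can run the experiment as planned and, given that result, conclude that this lignin supports her LPMO under these conditions.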